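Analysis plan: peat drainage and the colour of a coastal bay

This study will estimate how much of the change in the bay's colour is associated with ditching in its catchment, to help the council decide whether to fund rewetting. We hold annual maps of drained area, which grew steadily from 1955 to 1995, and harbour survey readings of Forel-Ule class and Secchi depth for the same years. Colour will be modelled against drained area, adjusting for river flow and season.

Before modelling, we will establish which classes observers could record. An unrecorded move from Forel tubes alone (1-11) to a kit including Ule tubes (12-21) would create browning that the model would attribute to ditching. For each year, we will count classes above 11 among turbid samples, provisionally those with Secchi depths up to 2 m. The expected count is the number of turbid samples times the corresponding share in full-scale years. Periods with almost none, where many are expected, will be excluded entirely. Modelling will begin where Ule classes become consistent, or use Secchi depth if too few years remain.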